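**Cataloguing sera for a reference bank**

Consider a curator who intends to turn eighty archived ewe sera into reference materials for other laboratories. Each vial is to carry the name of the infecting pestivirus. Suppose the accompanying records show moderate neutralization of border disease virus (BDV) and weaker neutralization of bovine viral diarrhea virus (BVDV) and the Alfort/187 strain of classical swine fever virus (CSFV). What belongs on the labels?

These records cannot justify a BDV label. Pregnant ewes sampled around six weeks after experimental infection with the Italian ovine pestivirus generally favor BDV over genotype 1 CSFV, including Alfort/187. Yet their titers against subgenotype 2.3 CSFV typically run into the thousands, compared with tens for genotype 1.

The curator should have an authorized laboratory titrate every candidate to endpoint against genotype 2 (Diepholz or Catalonia01), genotype 1, BDV, BVDV and, where obtainable, the ovine virus. Each genotype is read on its own.

Why should the genotypes differ so much? Variation in the surface glycoprotein E2 is one possibility, and a general ease of neutralizing these genotype 2 strains is another. The choice of panel does not depend on the answer. To check old BDV assignments, run several of those sera beside one from a sequence-confirmed BDV infection, with genotype 2 and BDV at matched doses. A clear genotype 2 preference confined to the archived sera suggests mistyping.

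Because neutralization cannot reliably tell the ovine virus from CSFV, label sera that strongly favor genotype 2 or the ovine virus over BDV and BVDV as "suspected CSFV-related," and notify the veterinary authority.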